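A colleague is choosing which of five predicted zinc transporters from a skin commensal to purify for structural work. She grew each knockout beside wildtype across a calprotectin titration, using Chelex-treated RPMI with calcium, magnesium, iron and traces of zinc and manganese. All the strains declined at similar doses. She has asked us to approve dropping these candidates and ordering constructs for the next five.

Keep the candidates for now. Calprotectin also captures manganese, so wildtype may have been starving for a metal that no zinc transporter could replace. That would make useful genes look dispensable.

Repeat the main titration with 25 µM manganese and no added zinc. Stay at or below 400 µg/mL calprotectin, which binds roughly 17 µM manganese. Shortlist knockouts that now lag behind wildtype and recover with 25 µM zinc. This has not worked uniformly across labs, so first check that your strains tolerate the manganese and that it helps wildtype under calprotectin.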